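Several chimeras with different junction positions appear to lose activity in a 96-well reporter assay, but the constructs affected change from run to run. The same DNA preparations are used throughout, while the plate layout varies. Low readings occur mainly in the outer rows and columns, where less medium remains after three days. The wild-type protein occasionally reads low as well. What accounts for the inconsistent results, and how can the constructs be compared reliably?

The likeliest cause is evaporation from the outer wells. Over three days, it concentrates the medium and stresses the cells, so whichever construct sits at the edge reads low, including wild type. Plotting the existing results by well position should confirm this.

For a reliable comparison:

- Use only the inner 60 wells, and fill the perimeter with 200 µL of sterile PBS.
- Use 150 to 200 µL of medium per well, keep the incubator water tray full, and place plates away from the door.
- Leave freshly seeded plates at room temperature for 30 to 60 minutes so the cells settle evenly.
- Scatter three or four replicates of each construct across the plate, with wild type and empty vector on every plate.
- Normalize to a cotransfected control reporter, then to that plate's wild type, and compare three independent runs.

To check the fix, run one plate with the same wild-type transfection mix in every assay well. If a gradient remains, use a humidified chamber or moated plates, or read at 24 to 48 hours if the signal allows.

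Set aside all the old edge readings, since normalization may not correct for stressed cells. Any chimera that stays low in interior wells deserves a blot to distinguish poor expression from a true loss of activity.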